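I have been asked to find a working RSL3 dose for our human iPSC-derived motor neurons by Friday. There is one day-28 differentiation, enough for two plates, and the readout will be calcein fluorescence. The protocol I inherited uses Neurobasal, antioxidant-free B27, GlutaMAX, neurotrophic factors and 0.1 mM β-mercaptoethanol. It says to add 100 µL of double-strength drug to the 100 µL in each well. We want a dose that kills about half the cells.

First I need to get the β-mercaptoethanol (BME) out of the treatment wells. I would normally worry about it only with erastin, since it bypasses cystine import, but it can protect against RSL3 too. Changing the B27 leaves that protection in place. Even BME-free drug solution, added as written, would leave 50 µM behind, so I will rinse gently and replace the medium.

Not every lab sees this protection, and I should measure it here. Half of each plate will keep BME, with density and other supplements matched. Both halves will get twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours.

Each medium needs its own vehicle wells and cell-free blanks, giving viability as 100 × (treated − blank) / (vehicle − blank). The vehicle wells will also show whether withdrawal alone hurts the neurons.

Friday's dose will be the EC50 without BME, provided that 1 µM ferrostatin-1 rescues the cells and BODIPY-C11 shows oxidation in separate wells free of calcein and GFP.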